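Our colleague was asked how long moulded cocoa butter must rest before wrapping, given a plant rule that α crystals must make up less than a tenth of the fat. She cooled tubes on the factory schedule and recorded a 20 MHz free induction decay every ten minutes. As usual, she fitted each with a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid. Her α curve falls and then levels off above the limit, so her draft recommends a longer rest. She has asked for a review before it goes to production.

The recommendation depends on a plateau that the fit could have created. A single sinc probably misses some β/β′ signal, which the Gaussian then counts as α. This can mislabel a tenth to a quarter or more of the signal, enough to fail the rule indefinitely. A Gaussian time constant of 8–10 µs would be a warning.

She should repeat the series, following 100 µs of FID with CPMG echoes covering the liquid decay. Each whole curve then needs a non-negative least-squares fit with only these amplitudes free:

- α takes 20 Gaussians, exp[−½(t/T)²], confined to T = 11–13 µs.
- β/β′ takes 40 terms exp[−½(Bt)²]·sin(At)/(At), with A = 0.145–0.190 rad/µs, plus 100 exponentials spanning 17–45 µs.
- Semisolid and liquid take 100 exponentials each, spanning 50 µs–2 ms and 2 ms–1.2 s.

Only the exponentials are spaced logarithmically, and the rest linearly. B is optimised on well-tempered butter and fixed, at around 0.060–0.067 µs⁻¹. The rest time should come from α's share of the summed amplitudes in replicate tubes. Several percent of false α can remain, so diffraction should confirm the chosen time.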